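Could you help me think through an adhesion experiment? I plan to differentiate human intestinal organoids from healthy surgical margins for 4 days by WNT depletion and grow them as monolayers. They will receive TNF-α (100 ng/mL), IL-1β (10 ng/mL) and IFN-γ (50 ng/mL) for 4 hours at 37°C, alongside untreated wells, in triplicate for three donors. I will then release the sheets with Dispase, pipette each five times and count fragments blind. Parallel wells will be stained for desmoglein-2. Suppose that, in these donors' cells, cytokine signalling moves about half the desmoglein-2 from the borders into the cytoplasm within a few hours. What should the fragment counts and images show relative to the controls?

Desmoglein-2 is the main desmoglein of intestinal epithelium, and Dispase cuts matrix attachments while largely sparing cell junctions. A released sheet therefore depends on its desmosomes and adherens junctions to resist shear. If this experiment misled despite healthy-looking controls, the likeliest source would lie between the stained wells and the final count, because the images never experience release or pipetting.

One possibility is that the mechanical challenge misses the useful range. Five gentle strokes could leave both groups intact, and the untreated wells would look perfect. To erase the difference, however, even sheets missing half their border desmoglein-2 would have to stay below their breaking point. Thin organoid monolayers are fairly fragile, so this is unlikely with firm, consistent pipetting. Substantial recovery during release is also unlikely, since rebuilding desmosomes generally takes longer than the digestion and cytokine signalling does not stop immediately on washout.

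A second possibility is that dying cells create tears, giving extra fragments for a reason unrelated to junction remodelling. TNF-α with IFN-γ can kill intestinal cells, but enough would have to die to perforate the sheet. Extensive death is more typical of exposures approaching a day or longer. At four hours it should be a minor contributor, and gaps or condensed nuclei in the parallel wells would reveal an exception.

Cytokine-treated sheets should therefore break into more, smaller fragments than untreated sheets, with the same direction expected in all three donors although baseline counts may differ. Control images should show continuous desmoglein-2 outlines. Treated images should show weaker, interrupted borders at roughly half the control intensity, with more cytoplasmic puncta and little change in total signal. Fragment counts need not double, because tearing depends nonlinearly on adhesion. Together, the results would show weakened cohesion accompanying desmoglein-2 redistribution, without establishing that this protein alone is responsible.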